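A few quick washes without sugar change what azide does to yeast. Back in glucose, washed cells show much less slowing of their chromatin than cells dosed directly. Direct dosing probably acidifies them more, though why washing protects is unknown.

Or take a Bordetella mutant with only one respiratory oxidase. Moved from blood agar into defined broth, it won't grow. Give it a passage on that broth set with agar, and it will, again for unknown reasons. In both cases, the route to the test helps decide the outcome.

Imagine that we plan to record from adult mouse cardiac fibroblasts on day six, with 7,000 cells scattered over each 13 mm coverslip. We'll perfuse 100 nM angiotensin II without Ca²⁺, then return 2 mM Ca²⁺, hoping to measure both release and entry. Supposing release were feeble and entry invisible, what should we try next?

Before reaching for more agonist, notice how much of this experiment happens before the recording. Adjusting a test may do nothing for a state established upstream. In place of the wash or the starter plate, we have days at roughly 50 cells/mm². It is a particular, unexplained fact that sparse cardiac fibroblasts become myofibroblast-like and respond in just this way. We might wrongly blame the peptide.

Unlike the bacterium, these cells have no established rescue passage, so start afresh and keep them above about 300 cells/mm². Seed 10,000 pre-plated cells in a 10 µL drop on dry glass, protect it from drying, and add medium one to two hours later. Run sparse siblings alongside. If spacing was responsible, the dense patch should have little α-smooth muscle actin, a larger release peak, and a sustained rise when Ca²⁺ returns.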